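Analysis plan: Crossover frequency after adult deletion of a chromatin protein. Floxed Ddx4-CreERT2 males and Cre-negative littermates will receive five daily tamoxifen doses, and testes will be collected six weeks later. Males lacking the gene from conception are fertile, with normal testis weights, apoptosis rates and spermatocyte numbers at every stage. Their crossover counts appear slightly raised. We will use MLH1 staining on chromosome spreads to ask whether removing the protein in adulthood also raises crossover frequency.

We will use the single six-week collection. Such a delay misleads when spermatocytes lacking a protein die or their precursors arrest, since the remaining cells are then largely those that avoided deletion. Here, males with no functional gene have a full complement of spermatocytes and no excess death. Deficient cells should therefore persist, and a closely spaced early series would spend animals without benefit. Six weeks also means that the scored cells were spermatogonia during dosing, well before they began recombination.

1. We will set group size before dosing, using the variation between control males in our colony and the smallest change in crossover number that we consider meaningful.

2. We will prepare spreads from one testis of each male and fix the other for routine histology. Littermates of both genotypes will be processed together, and slides will be coded.

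3. We will stain sections for the chromatin protein and report the fraction of negative pachytene cells in each mouse, because induction varies. The minimum depletion needed for inclusion will be fixed before any foci are counted.

4. We will stain spreads for SYCP3 and MLH1 and image about 30 intact mid-to-late pachytene nuclei per mouse. Nuclei with broken or unresolvable axes will be excluded under the same rules in both groups.

5. A scorer unaware of genotype will count MLH1 foci on autosomal axes. Foci per nucleus will be the primary outcome, and the proportion of autosomal bivalents without a focus will be secondary.

6. We will calculate a mean for each mouse and compare genotypes with Welch's t-test, reporting the difference and its 95% confidence interval. Nuclei from one animal will not be treated as independent replicates.

An increase will support a role in limiting crossovers in adults. If depletion is good and the interval excludes a meaningful increase, we will accept that result at face value.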